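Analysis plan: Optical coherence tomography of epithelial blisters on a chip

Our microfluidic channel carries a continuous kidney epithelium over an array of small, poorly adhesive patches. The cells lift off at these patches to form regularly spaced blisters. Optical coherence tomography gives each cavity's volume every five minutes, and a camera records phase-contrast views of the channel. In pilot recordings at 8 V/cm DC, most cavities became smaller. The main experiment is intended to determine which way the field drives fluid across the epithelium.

Rationale. These blisters are domes attached to a sheet that can migrate in a DC field. Patterning fixes where they form, but does not hold the neighboring cells still. Migration can empty a dome, probably by damaging its rim, even while transport is inward. Neither precise tomography nor a larger array removes that error. Our primary analysis will therefore use only blisters in sheets whose migration has been suppressed and locally verified as stalled.

Preparation. We will titrate LY294002, a PI3K inhibitor, on flat epithelium in the chip at 8 V/cm until velocity along the field is near zero. The search will center on 25 µM, as about twice that can reverse movement. Silicone can absorb the drug, so stencils will be removed. The selected concentration will be applied an hour beforehand and perfused throughout.

Acquisition. Field or sham will be crossed with inhibitor or vehicle. Runs will comprise an hour of baseline, four hours of exposure and three of recovery, with volumes and phase images collected together.

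Eligibility. Particle image velocimetry will give the mean cell speed in a ring around each blister. An analyst without access to volumes will set the cutoff at the 95th percentile of sham speeds and apply it to all arms. Faster regions will be reported separately.

Outcome. We will divide volume at the end of exposure by baseline volume, average eligible blisters per chip, and compare inhibitor-treated field and sham chips. We expect a positive difference, indicating inward transport.

Checks. Plotted against local speed, volume change should pass from loss to gain as movement declines. Additional chips will test whether bumetanide reduces the gain. Continued shrinkage will count as outward transport only after motion and leakage are excluded.

Scope. We will claim a direction rather than a rate. The approach rests on one cell line and one inhibitor that may affect transport, and rim failure remains unproven.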